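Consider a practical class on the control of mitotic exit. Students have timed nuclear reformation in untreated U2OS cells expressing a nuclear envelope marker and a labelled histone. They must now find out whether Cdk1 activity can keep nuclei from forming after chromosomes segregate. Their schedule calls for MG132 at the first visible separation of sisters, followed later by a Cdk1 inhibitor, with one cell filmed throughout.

The cells are human U2OS, a line in which MG132 takes effect promptly enough for separation to serve as the cue. That cue becomes useless when a long drug lag allows the remaining cyclin B to be destroyed. Drosophila S2 cultures, for example, require dosing in advance and selection of cells that reach anaphase about half an hour to an hour later. No such allowance is needed here, and the class schedule stands.

Students should load the pipette beforehand, observe a metaphase cell closely and deliver MG132 to a final 20 µM as soon as the sisters divide. Speed matters most, because hesitating for a minute or two lets exit proceed. With the drug left in, chromatids should persist in a separated, condensed state well past the control time for nuclear reformation.

After 30–60 minutes of arrest, students add RO-3306 to 10 µM, which should bring on exit almost immediately. They should interpret the entire film beside the untreated ones, since this anaphase-like state can rearrange to resemble metaphase.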